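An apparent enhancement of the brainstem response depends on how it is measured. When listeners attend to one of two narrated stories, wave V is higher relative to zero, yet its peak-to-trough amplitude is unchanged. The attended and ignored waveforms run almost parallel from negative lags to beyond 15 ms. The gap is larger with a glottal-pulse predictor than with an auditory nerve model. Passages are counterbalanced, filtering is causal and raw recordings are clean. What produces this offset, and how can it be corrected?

The offset is most likely attention-dependent cortical activity evoked by pauses in the stories. Even 500 ms pauses produce large offset and onset responses, which deconvolution smears into early and negative lags despite causal filtering. Glottal pulses describe intensity poorly, which plausibly leaves more of that activity unexplained. A gap that precedes the sound, with unchanged peak-to-trough amplitude, is no evidence of brainstem enhancement.

To correct it, find the long silences in each talker's separate audio (over 490 ms if capped at 500). After filtering, zero the EEG during either talker's silences, preserving timing, and deconvolve the same masked EEG for both. Note the fraction zeroed, since heavy masking can shrink responses.

The shift's size and sign may vary, so plot attended minus ignored over roughly -100 to 500 ms, with and without masking. The slow wave through zero lag should disappear. Also average unmasked 1 to 20 Hz EEG around pause starts, looking for attention differences near 100 ms and after speech resumes.

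If the offset survives, try extending the mask over the onset response or fitting both talkers jointly with envelope and onset predictors, though neither is an established fix. Randomizing pulse times within voiced segments should remove wave V and reveal the remaining leakage. Don't rely on a 150 Hz high-pass, which also shrinks wave V, or on subtracting the -10 to -2 ms mean, which leaves any slope behind.

Once baselines agree, report peak-to-trough amplitude and latency. Only a remaining difference confined to wave V would suggest a brainstem effect. Otherwise, report no detectable modulation, with a confidence interval or Bayes factor.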